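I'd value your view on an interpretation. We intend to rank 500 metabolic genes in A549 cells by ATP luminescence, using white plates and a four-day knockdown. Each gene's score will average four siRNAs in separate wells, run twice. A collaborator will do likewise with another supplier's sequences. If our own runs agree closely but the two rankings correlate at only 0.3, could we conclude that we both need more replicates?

Look at what changes in each comparison. Your repeats keep the reagents fixed, while the comparison between labs replaces them. When a measurement holds steady until its reagents are swapped, suspect biases attached to those reagents. Further repeats only estimate the biased values more precisely.

For siRNAs, the likely bias is each sequence's silencing of unintended transcripts, although differences between your labs could contribute. A correlation of 0.3 would be unsurprising, and a third run would cost 2,000 wells while barely moving it. You'd need more sequences, and your layout is spending the wells for those on individual readings that you then average away.

When only a ranking is wanted, one well containing all four siRNAs can agree with an independent library at least as well as the mean of four wells. Dilution of each sequence's off-target effects is the probable reason. The support comes from HeLa imaging, and not every lab finds it, so it needs testing with your cells and reader.

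Try a subset in both formats, two runs each, using your collaborator's averaged siRNAs as the reference. Bootstrap over genes to see whether singles really do better. If they don't, use duplicate pools at 5 nM per siRNA, cutting 4,000 wells to 1,000, and put the difference into additional sequences, best candidates first.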